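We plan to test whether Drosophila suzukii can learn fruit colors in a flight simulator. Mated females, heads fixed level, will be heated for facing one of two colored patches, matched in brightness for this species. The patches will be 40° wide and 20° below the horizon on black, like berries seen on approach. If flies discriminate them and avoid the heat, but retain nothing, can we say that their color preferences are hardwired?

Best answer: Brightness is the standard complaint about color experiments, but your matching deals with that.

The harder issue is inferring a general inability from one stimulus location, picked because it seems natural. Ecological plausibility doesn't tell you where learning works, and evidence that an animal sees a cue doesn't either.

In melanogaster, colored bars on black can produce no detectable memory at your elevation or at eye level, with discrimination and heat avoidance preserved. Memory is best around 20° above the horizon, for no known reason. If suzukii shares this trait, which is only a suspicion, you would label a flexible preference as fixed.

Make +20° from the eye's equator your starting position. Move the patches themselves, because tilting the head barely shifts images at the sides. Give separate groups each 10° step from −20° to +30°, and compare their heat-off preference indices with a Kruskal-Wallis test. Then repeat the most promising elevation in fresh females, since reproducible memory there would rule out hardwiring.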